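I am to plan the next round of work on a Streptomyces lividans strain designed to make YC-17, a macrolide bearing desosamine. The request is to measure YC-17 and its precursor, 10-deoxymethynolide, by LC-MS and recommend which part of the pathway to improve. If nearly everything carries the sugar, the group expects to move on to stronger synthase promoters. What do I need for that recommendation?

Above all, I need to compare total moles of polyketide with and without the sugar genes. I'll grow an empty-vector version alongside the producer under identical selection, quantify each compound against its own standard, and sum the two, checking recovery and biomass.

The fraction carrying sugar can't tell me how much was never made. In E. coli making narbomycin, the desosamine pathway can lower molar output about 30-fold with no aglycone visible, and removing host pathways that share its TDP-sugar precursor lifts titre over tenfold. That is established for one E. coli lineage in flasks, so in Streptomyces I have to test it.

If both strains make very little, I'll repair the synthase and compare again. If the totals are healthy and similar, leftover precursor sends me to sugar supply and transfer, while full conversion sends me to the promoters. A wide gap would reveal a loss without explaining it. In that event, I'll first delete this host's dispensable pathways that use the precursor, and keep the mutant if it makes more YC-17 per litre than its parent.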